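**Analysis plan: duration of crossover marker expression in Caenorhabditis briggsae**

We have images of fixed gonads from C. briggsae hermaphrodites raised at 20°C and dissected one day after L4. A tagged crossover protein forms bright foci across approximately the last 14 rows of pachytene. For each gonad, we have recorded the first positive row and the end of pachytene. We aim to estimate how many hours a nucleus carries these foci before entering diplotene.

We will calculate duration as Σ(rows ÷ local rate), measuring rates within the focus-bearing zone. In age-matched animals expressing Dendra2-tagged H2B, we will photoconvert three-row bands and divide each band center's displacement by the elapsed time, about ten hours, using at least five gonads per region and biological replicates. In C. elegans, nuclei slow from roughly 1.2 rows per hour in early prophase to 0.57 in late pachytene, so assuming one row per hour could substantially understate duration. Those rates may not transfer to C. briggsae. Any final rows we cannot track will be reported as extrapolated.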